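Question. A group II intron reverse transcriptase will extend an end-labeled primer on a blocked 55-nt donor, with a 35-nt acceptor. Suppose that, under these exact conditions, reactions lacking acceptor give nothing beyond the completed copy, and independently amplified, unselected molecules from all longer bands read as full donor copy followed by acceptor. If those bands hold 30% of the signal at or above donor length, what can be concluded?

Model answer. The calculation assigns products by length, which misleads when different molecules migrate together. For that to matter, a second kind of product must be present in appreciable amounts. In switching assays, jumps onto another donor, even a blocked one, or initiation by free primer can supply it and inflate the estimate.

Here the longer molecules consist of donor copy joined to acceptor, and the reaction without acceptor agrees that side products are negligible. Gel intensities therefore suffice. Each molecule carries one label, so no length correction is needed. Divide the longer signal by itself plus the completed, unswitched signal, and conclude that about 30% of completed copies switched to the acceptor.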